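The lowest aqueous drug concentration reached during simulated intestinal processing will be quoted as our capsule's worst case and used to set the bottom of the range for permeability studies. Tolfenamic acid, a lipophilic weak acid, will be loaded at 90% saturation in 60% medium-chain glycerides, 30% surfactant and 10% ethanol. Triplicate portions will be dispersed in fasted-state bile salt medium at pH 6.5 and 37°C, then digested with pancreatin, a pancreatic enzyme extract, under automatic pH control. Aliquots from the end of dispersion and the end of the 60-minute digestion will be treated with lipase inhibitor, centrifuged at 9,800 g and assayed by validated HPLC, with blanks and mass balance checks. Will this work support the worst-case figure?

The figure to be quoted is a minimum over the whole process, while the measurements describe two moments. Those agree only if the concentration never dips below both of them in between.

Some possible distortions look well covered. Tolfenamic acid becomes more soluble as it ionises, so acid released by digestion could lower its solubility, but automatic control holds the pH at 6.5. Lipolysis continuing in the tube could make an aliquot differ from the vessel, which the inhibitor addresses. Spinning at 9,800 g will leave micelles and fine droplets in the supernatant, so the result means solubilised drug rather than free drug. That is a usable definition if the permeability work uses comparable medium.

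What happens between the samples worries me more. At 90% saturation, the formulation has little spare capacity, and its ethanol leaves for the water on dispersion. Medium-chain glycerides are then digested very quickly, largely within the first several minutes. The droplets holding the drug are consumed, and it may precipitate or move into a separate lipid-rich phase that is removed on spinning. Meanwhile, fatty acids and monoglycerides continue to form, ionise and reorganise with bile salts into colloids that can take the drug back up. A partly ionised acid, especially in a fresh, fine precipitate, could redissolve well within an hour. The concentration could therefore fall and recover, leaving both planned samples above the true low point. Triplicates would reproduce that miss, and mass balance would still close because no drug has been lost.

As designed, the work will not establish the worst case. I am sure that two endpoints cannot exclude a trough, although whether this formulation has one is uncertain. I would add aliquots at about 1, 2, 5, 10, 15, 30 and 45 minutes of digestion, inhibited and spun immediately, and set the bottom of the permeability range from the lowest concentration across that full profile, allowing for replicate scatter.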